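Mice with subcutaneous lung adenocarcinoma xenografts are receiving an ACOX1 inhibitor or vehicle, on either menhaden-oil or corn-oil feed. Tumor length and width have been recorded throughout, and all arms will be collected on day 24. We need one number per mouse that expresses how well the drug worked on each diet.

Write tumor mass as M = C + N + S + F, the sum of living cancer, necrosis, stroma and drainable fluid. Efficacy concerns C, whereas size tracks M. Under fish-oil feeding, ACOX1 inhibition can lower C while F, N and possibly S apparently compensate. Size and weight must therefore be secondary.

Weighing, bisecting, draining consistently and reweighing removes F, leaving D = C + N + S.

With representative sampling and similar tissue densities, area fraction approximates mass fraction. Hence C ≈ D × f, where f is viable cancer-cell area divided by total tissue area.

Representative sampling requires whole sections from at least three evenly spaced levels, scored blind at fixed thresholds. Since debris can retain keratin, the numerator admits only pan-keratin-positive cells with intact nuclei, outside necrosis seen on adjacent H&E. The denominator must match D, so it includes necrosis and stroma but excludes skin, tears and drained cavities.

Compare log C between drug and vehicle within diets, and test the interaction. Evidence for the compensation is slender, so check whether fluid, necrosis or stroma explains any divergence between M and C.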